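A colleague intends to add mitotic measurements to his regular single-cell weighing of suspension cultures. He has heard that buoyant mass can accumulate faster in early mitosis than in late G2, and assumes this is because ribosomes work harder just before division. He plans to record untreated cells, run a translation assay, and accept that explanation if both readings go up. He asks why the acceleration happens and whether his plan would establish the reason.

Two readings going up together would not establish it. In ATCC L1210 cells, accumulation peaks around prophase at roughly 15% above the late G2 peak, and protein synthesis is higher then too. Yet the swelling inhibitor EIPA takes away the extra accumulation and leaves protein synthesis as it was. Swelling thus contributes to the rise in that stock. The added material may be ions taken up as the cell swells. In other suspension cells that show a rise, the role of swelling is not established.

With ATCC L1210, he should expect the rise and plan the inhibitor experiment from the start. With any other line or stock, he should first compare peak early mitotic and peak late G2 rates in untreated traces, without averaging through the metaphase slowdown. Some cells, including ECACC L1210, have no rise and hence nothing to explain.

Where there is a rise, the essential addition is to weigh cells about once a minute with and without 10 µM EIPA, given 1–4 hours ahead of mitosis and maintained throughout. Volume or density should confirm that swelling is suppressed, and G2 growth should be preserved. Mitotic entry needs a marker that works whether or not the cell swells.

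His translation assay must then cover both conditions. Ten-minute O-propargyl-puromycin pulses will serve, with prophase cells normalised to G2 cells. He should not collect mitotic cells by arresting them, which depresses mass accumulation and translation in L1210. Nor should he treat the EIPA slope as true biosynthesis, since it could be too low.

He should report mass gain and translation separately and let the comparison decide his wording. A rise that survives blocked swelling makes his explanation more plausible. A fall in both the rise and translation leaves the cause open. If the rise disappears while translation is unchanged, he should drop the ribosome explanation and describe it as EIPA-sensitive and probably swelling-related.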